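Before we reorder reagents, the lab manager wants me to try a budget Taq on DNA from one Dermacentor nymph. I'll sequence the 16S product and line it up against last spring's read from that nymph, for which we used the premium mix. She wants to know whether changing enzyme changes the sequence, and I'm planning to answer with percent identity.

A database match shows shared sequence, while its species name is only the submitter's claim. Thus Ixodes acuminatus 16S can hit an "I. ricinus" mitogenome at 100%, and naming a tick calls for a tree of independently identified references covering the alternatives.

But both my reads come from one nymph, and I'm taking no name from anywhere. Identity answers her question directly. I'll trim primers and ragged ends, align the pair, check mismatches against the traces, and send her the percentage with the aligned length.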